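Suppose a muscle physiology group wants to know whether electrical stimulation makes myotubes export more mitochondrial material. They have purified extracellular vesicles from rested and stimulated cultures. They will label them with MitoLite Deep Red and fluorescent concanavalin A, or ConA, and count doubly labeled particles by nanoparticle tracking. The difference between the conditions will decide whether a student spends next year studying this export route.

Most people would add both dyes at once because their targets differ. Yet ConA can then almost erase MitoLite detection, so both conditions look empty and a worthwhile project gets dropped. Give MitoLite a head start, perhaps an hour, before adding ConA. That timing is a guess and the evidence is narrow, so verify it in both conditions. Divide each channel's fluorescent count by the scatter count, and compare with a matched single stain. Resolve any loss beyond replicate variation before you conclude anything about export.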